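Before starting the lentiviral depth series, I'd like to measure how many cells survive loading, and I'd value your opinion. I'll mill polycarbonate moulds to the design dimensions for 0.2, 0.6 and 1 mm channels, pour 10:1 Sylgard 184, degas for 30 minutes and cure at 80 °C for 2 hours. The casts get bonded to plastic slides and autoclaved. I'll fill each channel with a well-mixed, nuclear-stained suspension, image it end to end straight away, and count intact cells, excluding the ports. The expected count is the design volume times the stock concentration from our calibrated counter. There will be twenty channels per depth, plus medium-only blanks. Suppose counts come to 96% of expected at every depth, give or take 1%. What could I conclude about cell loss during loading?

Let's suppose we report 4% cell loss and later find that we lost none. The blanks were clean, the counter was calibrated and twenty channels agreed. What could they all have missed? Our expected count is concentration times volume, and we never measured the volume.

So we go back to the oven. The silicone sets near 80 °C and then cools by almost 60 degrees. It contracts by roughly 0.03% per degree, or about 1.8%, while the polycarbonate mould was only about 0.4% oversized when hot. That leaves the cast roughly 1.4% smaller in each direction, and its channels shrink with it. Bonding fixes that smaller footprint to the slide. Because we count the whole channel, length, width and depth all matter, and 0.986 cubed is about 0.96. The exact figure depends on the temperature at which the silicone gels and on any changes during autoclaving, but we expect a few percent, which is the size of our entire deficit.

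Now we look at the pattern. Shrinkage removes the same fraction at every depth, just as we see. Damage from shear or contact with walls should generally be worse in the shallowest channel, and a fixed milling error would also matter most there. We could still lose a constant fraction in the pipette or ports, but that would have to fit into whatever small gap remains after correcting the volume.

We therefore can't conclude that loading loses 4% of the cells. The likeliest reading is that the channels hold about 96% of their design volume and loss is close to zero, within a percent or two. To put a firm number on it, we should measure the finished, autoclaved channels, or mix counting beads into the stock and compare cell-to-bead ratios before and after loading, which cancels the volume. That gives us immediate recovery of intact cells, while survival needs a later viability check.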